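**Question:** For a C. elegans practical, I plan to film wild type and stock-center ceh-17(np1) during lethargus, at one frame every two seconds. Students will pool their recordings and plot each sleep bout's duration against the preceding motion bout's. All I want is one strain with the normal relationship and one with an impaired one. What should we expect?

**Best answer:** An off-the-shelf strain can carry incidental mutations that shift a measurement. Standard laboratory yeast, for example, has a faulty regulator that raises free heme and gives a misleading sensor baseline. Your stock carries fln-2(ot611), and this or another variant makes its sleep totals look normal until it is outcrossed.

To spoil your practical, though, the background would have to hide the particular defect you are plotting. That relationship is impaired in both stock and outcrossed mutants, and you are drawing no conclusion from totals.

Use the strain as supplied. Count quiescent runs longer than six seconds as sleep and the rest as motion, and compare slopes while accounting for repeated bouts from each worm. Expect wild type to sleep longer after longer activity, and the mutant to show a weaker relationship.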